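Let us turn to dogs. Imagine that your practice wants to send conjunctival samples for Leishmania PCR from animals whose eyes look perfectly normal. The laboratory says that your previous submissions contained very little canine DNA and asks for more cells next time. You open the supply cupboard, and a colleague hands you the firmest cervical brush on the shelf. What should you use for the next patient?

Start with a small flocked swab, and measure its yield against that brush. Roughness tells you little, because cells must be reached, held and released as well as dislodged. In healthy cats, the soft swab gives about fivefold more DNA. Dogs may differ, so take healthy, uninfected ones and randomise one eye to each device. Extract alike, amplify a single-copy canine gene, and average brush Ct minus swab Ct across dogs. With perfect doubling, two to that power is your swab-to-brush yield ratio. Whether you detect more parasites needs checking in infected dogs.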